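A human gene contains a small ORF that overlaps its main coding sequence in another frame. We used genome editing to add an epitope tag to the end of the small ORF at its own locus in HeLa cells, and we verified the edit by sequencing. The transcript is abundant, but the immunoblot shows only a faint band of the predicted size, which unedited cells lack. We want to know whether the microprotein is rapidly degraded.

A band reflects the balance of synthesis and loss. With protein level P, mRNA level M, translation rate per message s and loss constant k:

dP/dt = sM − kP

At steady state, P = sM/k. A faint band with plentiful mRNA can therefore mean a small s or a large k.

Cloning can make s artificially small. When an internal ORF is moved into a plasmid with only its Kozak context, it can lose upstream sequence that helps ribosomes recognize its start, and they scan past it. That would call for restoring the native leader before blaming turnover. Here, however, the tag sits at the gene's own locus. The whole leader is present, so there is nothing to restore, and an ordinary chase is appropriate.

Blocking translation sets s to zero, which gives:

ln[P(t)/P(0)] = −kt

The procedure follows from this equation.

1. Seed equal numbers of cells, and use a lysate dilution series to find a loading at which the band is measurable and the signal is linear.
2. Add cycloheximide and harvest at 0, 15, 30, 60, 120 and 240 minutes. Include vehicle controls.
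3. Run a parallel series with both cycloheximide and a proteasome inhibitor.
4. Resolve the samples on a Tricine gel, transfer to a 0.2 µm membrane, and probe for the tag.
5. Subtract background, normalize to total protein, and divide by the value at time zero.
6. Plot the natural logarithm against time, using points above background. The slope is −k, and the half-life is 0.693/k.
7. Repeat with independent cultures to estimate the uncertainty.

A steep decline shows rapid turnover, and protection by the inhibitor implicates the proteasome. A flat line points toward modest synthesis or poor detection. The estimate applies to the tagged protein, since tags can alter stability.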